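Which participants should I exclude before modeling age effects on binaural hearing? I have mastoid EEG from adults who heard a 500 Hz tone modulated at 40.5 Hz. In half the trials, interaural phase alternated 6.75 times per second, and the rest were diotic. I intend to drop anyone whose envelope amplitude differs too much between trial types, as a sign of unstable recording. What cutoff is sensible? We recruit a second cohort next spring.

The response to regular phase alternation has energy at multiples of the switch rate, including your 40.5 Hz bin. No cutoff on that difference cleanly identifies bad recordings, and you could end up discarding people with strong binaural responses.

With envelope amplitude A, harmonic amplitude H and relative phase φ, you measure sqrt(A² + H² + 2AH cos φ), however long the epoch. Although isolated phase changes can briefly suppress the envelope response, expect your alternating trials to read modestly higher on average.

Here is what I would do.

1. Move next spring's modulation to 81 Hz. This matters most, because the harmonics have largely died away there, making envelope amplitude a safer quality check. The switching response may also grow, without necessarily gaining in signal-to-noise ratio, so account for the rate when combining cohorts.
2. Interleave diotic trials carrying phase jumps of the same size, identical in both ears, so that monaural disruption is matched.
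3. Cut your data into whole switching cycles. Eight seconds holds 54 switches. Average the complex spectra, and only then take magnitudes.
4. Plot every multiple of 6.75 Hz for both trial types. Peaks at 33.75 and 47.25 Hz that appear only with alternation suggest that switching energy reaches 40.5 Hz too.
5. Compare those peaks with the difference between conditions at 40.5 Hz. They can look trivial beside the full envelope response and still be big enough to explain the gap. Do not subtract them, since the contribution depends on phase.
6. If the sizes are similar, base exclusions on noise in nonharmonic bins and artifact rejection rates. Estimate envelope encoding from diotic trials alone.

The frequencies certainly coincide, but whether that causes the increase has not been tested directly. Neighboring peaks could also come from periodic modulation of the envelope response itself. The evidence is mainly from older adults and one mastoid channel, so check the direction in your younger participants.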